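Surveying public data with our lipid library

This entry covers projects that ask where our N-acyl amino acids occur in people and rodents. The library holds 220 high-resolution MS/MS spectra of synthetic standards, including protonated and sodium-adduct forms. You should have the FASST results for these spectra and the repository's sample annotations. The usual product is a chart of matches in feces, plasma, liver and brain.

1. Obtain the original scan for every hit, and shelve those you cannot resolve. FASST judges simplified spectra, and most of its lipid hits may fail on full ones.

2. Recalculate all scores, because spot checks leave the bad hits in place. This is the essential step. Using unfiltered, equally scaled intensities and one-to-one pairing within 0.02 Da, take Σ(aᵢbᵢ) over pairs and divide by √(Σa² × Σb²) over all peaks.

3. Require a cosine above 0.7 and at least three matched ions, since one intense fragment can carry a score. Tune these limits on borderline plots, and review two-ion sodium adducts manually.

4. Note each query's pass rate, because losses vary too much for a blanket correction.

5. Search our library against established, non-putative references at those cutoffs. Report the share of kept hits whose query matches an isomer or different structure. This gives minimum ambiguity, as unknown structures are missed.

6. Chart sample counts before and after rescoring, and by instrument, since instruments like ours may match better. Verify important findings with standards, because spectral matches remain putative.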